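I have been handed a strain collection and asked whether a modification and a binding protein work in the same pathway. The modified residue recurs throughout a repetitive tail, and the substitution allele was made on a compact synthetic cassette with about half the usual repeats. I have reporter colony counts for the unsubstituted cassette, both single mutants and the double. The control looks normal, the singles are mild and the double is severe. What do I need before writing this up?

The usual move is to call the severe double mutant synergistic and infer separate pathways, but that counts two mutations in a strain with three. The missing repeats may have buffered the combined defect. My normal-looking control cannot exclude that, and neither would finding that the site mutant alone behaves alike at both lengths.

Above all, then, I need the double mutant at native repeat number. I will order a full-length array with every site substituted, put it at the endogenous locus and hold my conclusion until it is tested.

Next I will measure all eight combinations of length, site and partner together. The short, unsubstituted array with the mutant partner will show whether truncation is enough to produce the interaction.

I will analyze each length using its own single-mutant frequencies, a and b. If background is negligible, independence gives a + b − ab and epistasis gives about max(a, b). With mild singles these lie close together, so I need intervals across biological replicates and may have to leave the distinction open.

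The native array decides the assignment. Epistasis there supports a shared pathway, especially with binding evidence. Synergy only on the cassette means length buffers the combined defect. Synergy on both makes separate contributions more plausible, though two partial-function alleles in one pathway could also do that.

I should also look for hidden effects of shortening in a sensitized background, such as cells lacking RNA interference for a heterochromatin readout. Deleting the whole array is no substitute, because absent and shortened arrays can behave differently.

Finally, I will check a second phenotype. If the partner is tagged, I will pair its tagged wild-type version with every array allele, since a tag can mimic the partner mutation.

The evidence for such reversals is limited to one protein pair, and the mechanism is unknown. These strains will tell me whether it happens here.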